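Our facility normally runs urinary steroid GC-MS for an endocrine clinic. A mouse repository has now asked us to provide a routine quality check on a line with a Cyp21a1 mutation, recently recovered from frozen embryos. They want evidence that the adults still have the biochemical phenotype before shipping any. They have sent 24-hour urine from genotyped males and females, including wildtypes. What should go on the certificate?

Search full scans for tetrahydroprogesterone bearing three extra hydroxyls, probably at carbons 6, 11 and 16, because that compound marks the deficiency in both sexes. Your clinic's panel can easily miss it. Without adrenal CYP17A1, adult mice accumulate progesterone, and they then hydroxylate it further than human pathways would suggest.

Compare each sex with its own wildtypes, and include unmatched peaks. The candidate is C21H34O5, whose methyloxime-trimethylsilyl derivative has a calculated mass of 683 and predicted fragments at m/z 652 and 562. Your software may suggest tetrahydrocortisol, which is an isomer, so inspect the retention index and complete spectrum before selecting quantifier and qualifier ions.

Put low tetrahydrocorticosterone on the certificate only as supporting evidence in females. Normal males have no detectable amount either.

Experience with this marker covers just one line and age, so derive male and female limits from this colony. Verify them in further genotyped animals and against plasma progesterone. Without an authentic standard, label the result as semiquantitative and tentatively identified.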